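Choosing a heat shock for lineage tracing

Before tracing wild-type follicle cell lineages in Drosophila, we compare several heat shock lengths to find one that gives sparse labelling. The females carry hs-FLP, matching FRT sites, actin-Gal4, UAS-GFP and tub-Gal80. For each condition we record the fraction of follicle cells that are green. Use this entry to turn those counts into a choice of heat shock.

1. Stage every chamber and compare conditions before stage 6. Later, cells retaining Gal80 can express GFP, probably through excess Gal4. Pooled counts would overstate labelling, just as they understate penetrance in mutant experiments.

2. Include flies without FLP, matching temperature, staining and imaging. The stage boundary has little evidence behind it and needs checking locally. Unshocked siblings are weaker controls because they can recombine spontaneously.

3. Estimate true labelling in older chambers as (G − L)/(1 − L), where G and L are the experimental and control green fractions at that stage. This approximation assumes equal leakage and that every clone cell is green.

4. Trace late lineages by loss of ubiquitin-driven nuclear RFP, which does not depend on Gal4.

5. Open those ovaries gently with needles and delay pipetting until they are fixed. Mechanical injury can erase fluorescence and staining in otherwise normal-looking cells.

6. Verify dark patches by finding twin spots outside polar and stalk cells, and inspect equally handled ovaries unable to recombine. Otherwise an injury could be recorded as a lineage.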